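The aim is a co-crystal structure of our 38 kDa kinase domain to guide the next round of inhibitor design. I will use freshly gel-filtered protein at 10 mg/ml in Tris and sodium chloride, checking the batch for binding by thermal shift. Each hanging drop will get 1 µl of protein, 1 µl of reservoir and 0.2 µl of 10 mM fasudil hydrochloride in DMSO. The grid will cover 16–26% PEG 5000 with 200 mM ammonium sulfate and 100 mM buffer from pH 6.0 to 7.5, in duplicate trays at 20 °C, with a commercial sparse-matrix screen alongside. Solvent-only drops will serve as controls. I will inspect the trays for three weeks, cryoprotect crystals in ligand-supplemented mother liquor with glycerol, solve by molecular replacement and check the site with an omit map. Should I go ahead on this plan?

Ligand supply looks comfortable. My protein is about 260 µM, so each drop gets 0.26 nmol of kinase and 2 nmol of fasudil. Filling every site would leave about 0.8 mM free, enough for high occupancy even with a dissociation constant in the tens of micromolar. Sulfate may occupy phosphate sites but is unlikely to displace fasudil from the hinge, and the supplemented cryoprotectant covers loss during harvesting.

The solvent arriving with the ligand is more troubling. Adding 0.2 µl to make a 2.2 µl drop gives 9% DMSO, about 1.3 M, with none in the reservoir. The kinase might tolerate that, but vapour diffusion depends on the reservoir drawing water more strongly than the drop does. I estimate that the salt, buffer and PEG make the reservoir roughly one osmolar, while the drop would start nearer two. Water would therefore probably move into the drop at first, diluting protein and precipitant when I need them to concentrate. DMSO will cross to the reservoir too, but slowly, and I cannot say how much of my three weeks that would take.

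Crystals could still appear, but I risk clear drops across both the grid and the sparse-matrix screen, which I might blame on too little protein or PEG. The solvent-only controls would share the problem, and the thermal shift would not reveal it. Matching DMSO in every reservoir would restore the gradient, but fasudil hydrochloride dissolves readily in water at 10 mM, so the solvent is unnecessary.

I will make the 10 mM stock in water, add the same 0.2 µl per drop and give the controls water instead. With that substitution, the trays can go ahead as planned.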